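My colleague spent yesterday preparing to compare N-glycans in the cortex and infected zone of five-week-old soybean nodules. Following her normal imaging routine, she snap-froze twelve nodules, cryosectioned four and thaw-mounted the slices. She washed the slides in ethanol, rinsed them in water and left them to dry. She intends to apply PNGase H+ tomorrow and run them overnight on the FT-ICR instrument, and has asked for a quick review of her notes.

The change that matters most is to start again with formalin-fixed, paraffin-embedded nodules. Her present slides risk giving no identifiable N-glycans, while fixed material should offer a few tens of compositions. Washing may remove proteins that were never crosslinked, or dehydration may leave their glycans out of reach. Fortunately, freezing has not spoiled the eight uncut nodules.

She should immerse those in 10% formalin for 24 hours, followed by half an hour of cold running water. Next come 70% and 80% ethanol for one hour each, then paired baths (60 and 90 minutes) of 95% ethanol, absolute ethanol, xylene and paraffin at 60°C. After embedding, she should collect 7 µm sections, keeping everything to be compared on a single indium tin oxide slide.

The slide needs an hour at 60°C, two xylene washes of three minutes, and graded ethanol down to water. She should then steam it for 30 minutes in citraconic buffer near pH 3 and transfer it directly to the desiccator. The customary water exchange must be dropped, as it removes acid from a slide whose enzyme performs best near pH 2.6.

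She can then spray PNGase H+ at about 100 U/mL, using 15 passes at 25 µL/min, and digest for two hours in a humid 37°C chamber. The matrix spray is 7 mg/mL CHCA in 50% acetonitrile containing 0.1% trifluoroacetic acid. Positive mode at 50 µm will distinguish her zones.

The case against cryosections is narrow and reports from other groups disagree, so she should run a pilot, ideally beside one of her existing sections. She should assign sodium adducts within 3 ppm and reject sialylated hits, simple hexose chains and off-tissue peaks. Xylosylated and core-fucosylated glycans, with blank cracks, would justify continuing. If the paraffin section is nearly empty, fixation, retrieval and acidity are the first things to revisit.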